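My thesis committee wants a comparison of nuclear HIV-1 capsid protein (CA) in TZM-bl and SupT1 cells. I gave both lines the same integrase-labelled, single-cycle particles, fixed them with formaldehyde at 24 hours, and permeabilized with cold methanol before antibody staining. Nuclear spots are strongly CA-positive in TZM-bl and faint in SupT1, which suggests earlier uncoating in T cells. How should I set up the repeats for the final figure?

Your stain could produce that entire difference. CPSF6 shields nuclear CA from antibodies. Methanol alone exposes it in HeLa-derived TZM-bl, but SupT1, like primary CD4+ T cells, additionally needs PF74 to displace CPSF6.

Give SupT1 15 µM PF74 at 37°C for the final 2 hours, with DMSO alongside. Attach them to coated glass in drug, fix with 4% formaldehyde for 15 minutes, wash, and extract for 10 minutes in ice-cold methanol. Follow with PBS, blocking and antibody.

In each line, first test both treatments, each singly and neither. Verify label survival, CPSF6 displacement and steady extranuclear CA. Find the shortest effective pulse, starting from 30 minutes for TZM-bl. Compare nuclear spot numbers with DMSO, since spot loss under PF74 is disputed.

Plot mean CA within three-dimensional integrase masks, divided by the average for glass-bound virions in identically stained DMSO samples. Brightness does not establish intactness. Because PF74 can open capsids and move complexes from speckles, assess integrity, DNA exposure and position without it.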